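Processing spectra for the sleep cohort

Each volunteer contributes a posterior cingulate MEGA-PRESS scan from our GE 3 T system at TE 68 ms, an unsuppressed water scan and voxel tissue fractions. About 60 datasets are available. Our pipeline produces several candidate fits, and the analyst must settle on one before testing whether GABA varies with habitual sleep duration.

Only about half of the edited 3.0 ppm peak is GABA; macromolecules supply the rest, and an unexplained feature adjoins it at 3.2 ppm. A metabolite-only fit can therefore achieve the smallest residual by counting everything as GABA.

1. Overlay mean data, components, baseline and residual. This is the deciding check. Favour fits with no component straddling 3.2 ppm and no baseline hump under 3.0 ppm, even with larger residuals, because those faults probably inflate and deflate estimates respectively.
2. Preferably refit with a stiff baseline and a 3.0 ppm Gaussian (two protons, 14 Hz at half maximum), so that macromolecules have their own component. Report it summed with GABA. Repeat step 1, as it can spread too.
3. Rank-correlate water-referenced estimates with grey matter fraction, omitting bivariate outliers, since grey matter is richer in GABA. Skip tissue correction, which would distort this relation.
4. Bootstrap volunteers and distrust any clearly weaker method. Let step 1 settle close calls, because this benchmark is indirect and each correlation carries roughly ±0.25 uncertainty here.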